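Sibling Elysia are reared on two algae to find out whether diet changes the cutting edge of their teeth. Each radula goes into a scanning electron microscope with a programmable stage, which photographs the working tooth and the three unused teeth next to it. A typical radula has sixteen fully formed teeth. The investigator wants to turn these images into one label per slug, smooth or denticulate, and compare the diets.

Teeth form in the ascending limb, serve at the active position and retire into the descending limb. If all started alike and only wore down, unused teeth would represent the animal. But one radula can contain both states out of age order, with denticles on a retired tooth and none on the active one.

Suppose just one of N teeth is denticulate, with every position equally likely. Imaging k teeth gives

P(miss) = 1 − k/N.

With four of sixteen, that is 75%. This is only an illustration, since real frequencies are unknown. Still, no position is known to be dependable, so k should approach N.

Mount radulae sideways and reprogram the stage to cover every accessible, fully formed edge in both limbs. Score by position from the active tooth, tilting before accepting smooth and excluding obscured or broken edges. For each limb, calculate

f = denticulate teeth / scorable teeth.

A slug is smooth only if f = 0 in both limbs and its active tooth lacks denticles. Keep mixed slugs as a third outcome, because two labels could turn variation within animals into an apparent diet difference.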